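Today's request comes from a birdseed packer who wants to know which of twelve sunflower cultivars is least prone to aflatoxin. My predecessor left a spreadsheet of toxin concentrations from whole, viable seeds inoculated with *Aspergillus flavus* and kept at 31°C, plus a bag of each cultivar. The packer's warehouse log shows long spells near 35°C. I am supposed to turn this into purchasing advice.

Those four degrees bother me. It is tempting to assume that conditions ideal for the mould make the toughest test, but the seed has limits too. Maize can lose its whole resistance advantage between 31°C and 35°C while the mould's capacity to make toxin drops only modestly. That rests on very little germplasm, and I don't know whether sunflower behaves similarly. I have the seed to find out.

I'll put the promising cultivars and checks through parallel assays at both temperatures, in triplicate and on two occasions, keeping moisture, timing and isolate alike. Dead seed at each setting will tell me whether the mould is still performing. I'll record spores, but they can't stand in for toxin measurements.

On the log scale, I'll examine cultivar, temperature and their interaction. Provided the checks separate at 31°C, I won't dismiss a tie at 35°C as a botched assay. My advice will favour whichever cultivar has the least toxin at its own worse temperature. Should they all fail warm, I'll tell the packer to widen the search.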